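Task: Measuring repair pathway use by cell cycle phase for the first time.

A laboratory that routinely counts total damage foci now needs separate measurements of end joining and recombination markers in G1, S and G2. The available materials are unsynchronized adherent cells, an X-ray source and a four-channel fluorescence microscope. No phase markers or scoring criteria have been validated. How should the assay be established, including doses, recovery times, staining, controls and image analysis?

I'd assign phase with EdU and DNA content, and validate that before measuring repair. Use two panels on parallel coverslips: DAPI, EdU, gamma-H2AX and RAD51 for recombination, and DAPI, EdU, gamma-H2AX and 53BP1 or RIF1 for end protection. Core end joining factors don't form readily countable foci, so infer end joining from gamma-H2AX loss that depends on DNA-PK.

Pulse subconfluent cells with 10 micromolar EdU for 30 minutes before irradiation. Positive cells were in S, while negative 2N and 4N cells are G1 and G2 at fixation. Check these gates once against cyclin A or CENP-F. During recovery, keep about 1 micromolar EdU present to flag new S entrants, remembering that they join the labeled group. Use pulse-only coverslips to follow the original S cells.

Cells irradiated in G2 or mitosis can divide and carry foci into the EdU-negative G1 gate, even by 2 h. Include sham and irradiated arms with nocodazole from an hour before irradiation until fixation, starting at 50 ng/mL and checking that division stops and S/G2 cells still form RAD51 foci. G1 signal that disappears with the block was probably inherited. At long recovery times, use live tracking instead, since prolonged arrest itself causes damage.

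Pilot 0, 1, 2 and 4 Gy, expecting to settle on 2 Gy, and fix at 0.5, 2, 4 and 8 h. Gamma-H2AX peaks around 30 minutes and RAD51 at roughly 2 to 6 h. Fix in 4% PFA for 10 minutes, permeabilize in 0.5% Triton, and do the click reaction before the antibodies. If RAD51 is hazy, pre-extract in cold 0.2% Triton for a minute.

Include time-matched shams, single stains and no-primary controls. BRCA2 knockdown should remove RAD51 foci, and a DNA-PK inhibitor, such as 1 micromolar NU7441 added an hour beforehand, should slow G1 repair. Cells that have stayed in G1 since irradiation should be essentially RAD51-negative.

Collect unsaturated z-stacks at 40x or 63x, gate on integrated DAPI against EdU, and exclude mitotic and apoptotic nuclei. Set thresholds on controls and lock them, then score at least 100 cells per phase and condition in three independent experiments. Subtract phase-matched sham counts and normalize for DNA content, since G2 cells receive twice the breaks. If you need completed repair by each pathway, add reporters such as DR-GFP and EJ5-GFP.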